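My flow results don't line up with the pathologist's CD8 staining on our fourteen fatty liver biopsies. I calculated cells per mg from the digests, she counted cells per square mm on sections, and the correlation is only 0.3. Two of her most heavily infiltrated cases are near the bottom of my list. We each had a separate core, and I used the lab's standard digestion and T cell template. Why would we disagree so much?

My best bet is variable recovery, since digestion releases only a fraction of T cells, especially from fibrotic tissue. Start by reviewing the two discordant slides together.

- If they're fibrotic, cells probably stayed trapped. Stain the undigested residue next time, and mince more finely.
- If CD8s cluster in portal tracts, separate cores may really differ. Have her score portal and lobular areas separately, and split future cores.
- If neither fits, backgate all CD3+ events, because the template may miss larger cells. Check viability too, and if CD8 is dim, test your enzymes on PBMCs. If the template dumps CD14, it can also discard real liver CD8s that carry it. Labs differ on how common these are, so check by recounting singlet lymphocytes without that exclusion.

With fourteen cases, that correlation is very uncertain (95% interval roughly −0.3 to 0.7), and tiny core weights add noise. I'd use histology for density and flow for phenotype.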